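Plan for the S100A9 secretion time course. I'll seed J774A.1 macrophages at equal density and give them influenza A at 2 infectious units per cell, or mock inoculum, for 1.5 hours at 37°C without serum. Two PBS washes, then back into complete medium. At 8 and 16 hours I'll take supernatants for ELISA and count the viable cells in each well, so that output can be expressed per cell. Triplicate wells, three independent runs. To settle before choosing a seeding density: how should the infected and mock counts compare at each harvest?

Let's follow what touches the cells. Ninety minutes without serum is mild, and although PBS washes can dislodge J774A.1 cells, both groups are washed before the virus has done much to adhesion. The inoculum also brings spent medium or allantoic fluid, possibly with trypsin, but dilution and a matched mock should make that a small, shared effect.

Then we have the virus, which could kill cells and spill S100A9. Two units per cell nominally reaches about 86% of them, though a titre measured on permissive cells may overstate that. Influenza replication in mouse macrophages is often abortive, and serum-containing medium without trypsin limits spread for most strains. We would need extensive death within about one cycle to deplete the wells, whereas that is more typical of 24 hours onward. Leakage is therefore unlikely to dominate, although supernatant LDH would check it better than counts can.

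Finally, complete medium lets growth resume, and infected cells may lag. With a doubling time of roughly a day, even immediate arrest of every cell would leave infected counts at about 80% of mock at 8 hours and 63% at 16. Partial, delayed slowing is more plausible and gives a smaller gap.

We should expect about equal counts at 8 hours and broadly similar counts at 16, with infected wells perhaps 10 to 25% lower as a rough estimate. We can use one seeding density for both, aiming for 50 to 60% confluence at infection, and let the planned per-cell normalisation handle the difference.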